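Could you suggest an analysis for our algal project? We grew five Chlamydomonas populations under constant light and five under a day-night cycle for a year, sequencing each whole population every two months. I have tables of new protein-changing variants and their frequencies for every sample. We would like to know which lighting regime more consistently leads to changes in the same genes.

The usual approach pools each population's mutated genes and scores shared genes over total distinct genes. However, one-off detections can swell that denominator, making one regime look less consistent. Neither frequency thresholds nor subtracting chance overlap solves this.

Count each variant's detections within its population first. Then build two gene lists, one using everything and one using variants found on at least two dates. Report the between-regime difference in mean overlap for both, testing by shuffling population labels. Base conclusions about lasting change on the second list.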